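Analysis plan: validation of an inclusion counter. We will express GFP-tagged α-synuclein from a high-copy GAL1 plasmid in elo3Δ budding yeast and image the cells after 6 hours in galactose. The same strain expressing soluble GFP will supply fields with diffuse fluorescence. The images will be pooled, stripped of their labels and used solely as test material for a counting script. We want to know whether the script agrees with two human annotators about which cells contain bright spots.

The reference for each cell will be its manual annotation, and the two planned sample types are sufficient.

An extra control would be needed if we meant to attribute the inclusions to α-synuclein in particular. In elo3Δ yeast, overexpressed GFP with a short plasma membrane anchor forms inclusions in most cells while soluble GFP stays diffuse, so soluble GFP alone cannot support that attribution. Our images, however, serve only to test a script. A visible spot is a valid target whatever caused it, and an anchored GFP sample would not change whether the script found it.

1. Both annotators will score cells independently and resolve disagreements before seeing the automated calls.
2. We will divide whole fields into tuning and evaluation sets, and fix all thresholds on the tuning set.
3. On the evaluation set, sensitivity will be the fraction of manually positive cells called positive. Specificity will be the fraction of manually negative cells called negative.

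We will proceed with the two planned constructs and judge the script by its agreement with the annotators.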